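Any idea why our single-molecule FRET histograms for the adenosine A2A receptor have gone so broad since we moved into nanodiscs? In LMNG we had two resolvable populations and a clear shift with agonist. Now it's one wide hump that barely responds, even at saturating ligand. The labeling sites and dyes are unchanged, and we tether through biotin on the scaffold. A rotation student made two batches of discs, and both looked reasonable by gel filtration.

I suspect the discs contain a mixture of functional and inactive receptor, possibly with some carrying two copies. Gel filtration can miss both, and scaffold biotin tethers them all. Lipids can shift A2A's equilibrium, but broadening plus a lost response points first to sample quality.

Your existing traces are the quickest test. Multiple bleaching steps per dye indicate extra receptors, so keep only molecules with one donor and one acceptor and see whether the peaks return. Molecules stuck at different FRET values suggest damaged receptor or variable discs. Confirm with ZM241385 binding per receptor against your LMNG sample.

For either problem, rebuild with at least ten discs per receptor, using MSP1D1 and 7:3 POPC:POPS at about 55 to 60 lipids per scaffold. Protect the receptor with theophylline, then wash it out. LMNG comes off poorly on Bio-Beads, so exchange into DDM/CHS first and use fresh beads overnight. Purify through the receptor's tag, or by ligand affinity if activity remains low.

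If binding is normal, the dyes may be sticking to lipid or scaffold. Anisotropy well above the LMNG value would justify more hydrophilic dyes. If freely diffusing discs look fine, improve the surface passivation instead.

Finally, anticorrelated fluctuations within traces suggest real exchange blurred by your camera. Try shorter frames, and agonist plus a few micromolar mini-Gs, which should pull healthy receptor into a distinct active population.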